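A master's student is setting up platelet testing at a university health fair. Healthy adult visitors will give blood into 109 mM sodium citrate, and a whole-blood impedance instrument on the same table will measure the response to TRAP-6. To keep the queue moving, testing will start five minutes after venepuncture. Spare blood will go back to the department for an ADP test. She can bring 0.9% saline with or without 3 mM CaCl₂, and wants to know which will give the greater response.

**1. The usual choice is calcium saline, which can lower the signal here. Why does the usual reasoning fail?**

It considers the anticoagulant and overlooks the age of the sample. Citrate binds calcium, and adding some back does raise aggregation in rested blood. Five minutes after venepuncture, though, the TRAP response in calcium saline is depressed by around three tenths, while that in ordinary saline has already reached its 30-minute level. The early loss seems to outweigh the modest benefit of calcium. The cause has not been established.

**2. How should she run the samples?**

She should first fix the delay and arrange to note it for each visitor. For five-minute TRAP tests, she should take 154 mM NaCl with no calcium. Each cuvette receives 300 µL of warmed diluent and 300 µL of blood, followed by three minutes of incubation at 37 °C. She then adds 20 µL of 1 mM TRAP-6 (32 µM final) and measures the area under the curve over six minutes.

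Blood tested back at the department should be run 30–120 minutes after collection, in 154 mM NaCl plus 3 mM CaCl₂. That is also the better window for routine work. ADP needs the 30-minute wait regardless, since neither diluent prevents a weak early response.

**3. How can she confirm her choice, and how far does it apply?**

Support for the reversal is slim and confined to healthy adults. Before the fair, she should divide several donors' samples and test the two diluents simultaneously at five and 30 minutes. For each time, she subtracts the calcium result from the saline result within each donor and calculates mean ± t × SD/√n, where n is the number of donors and t is the 95% value for n − 1 degrees of freedom. An interval wholly above zero favours saline.

She should not assume the answer carries over to intermediate delays or to people taking antiplatelet drugs. Any established clinical threshold requires the conditions under which it was validated.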